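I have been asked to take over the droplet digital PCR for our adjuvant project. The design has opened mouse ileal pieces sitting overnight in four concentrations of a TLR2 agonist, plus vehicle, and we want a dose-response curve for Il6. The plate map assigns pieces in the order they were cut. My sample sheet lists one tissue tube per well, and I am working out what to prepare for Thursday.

I need twice as many tubes. Overnight, villi drop into the medium, possibly taking all the measurable induction along, and droplets cannot count transcripts I have poured away. I will spin the medium plus rinses cold, trying 500 × g for five minutes, check that villi came down, and extract pellet and tissue apart. Each gets its own curve of Il6 copies per reference copy. I must also redraw the map so that each mouse's dose series shares one Peyer's patch status, or stronger responses from patch-bearing pieces could mimic a dose effect.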